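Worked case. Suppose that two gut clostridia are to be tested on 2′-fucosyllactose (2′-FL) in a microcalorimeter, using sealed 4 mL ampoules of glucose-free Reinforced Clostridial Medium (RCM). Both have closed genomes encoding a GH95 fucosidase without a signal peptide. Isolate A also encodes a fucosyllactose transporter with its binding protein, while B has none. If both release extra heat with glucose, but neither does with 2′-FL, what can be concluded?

Begin with the range of conditions sampled, which is just one. However sensitive an instrument may be, it detects only what cells are currently doing. A pathway left idle by the culture conditions gives the same trace as a pathway that is missing.

The ampoules therefore describe behaviour in RCM, and the glucose response confirms only that the cells can metabolise a simple sugar there. Calling both isolates incapable risks a false negative.

A basal medium can mask oligosaccharide use. *Clostridium perfringens* may grow no better with 2′-FL in RCM, yet consume it in yeast-Casitone medium. This unexplained behaviour warrants retesting other clostridia, without promising that they will turn positive. Both isolates are thus undetermined. Culture them in the two media for 48 hours with 1% 2′-FL, alongside a known user and each medium's no-sugar, glucose and uninoculated controls. Assay remaining sugar and acids, and accept use where depletion accompanies extra growth or fermentation.

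The genomes decide how far to persist, because GH95 implicates the medium mainly when the enzyme is secreted or the sugar can be imported. Isolate A has an import route, so a continued negative merits another medium. Isolate B has neither route and is expected to stay negative. If its 2′-FL remains intact in both media while the known user consumes it, record "use not detected" and stop.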